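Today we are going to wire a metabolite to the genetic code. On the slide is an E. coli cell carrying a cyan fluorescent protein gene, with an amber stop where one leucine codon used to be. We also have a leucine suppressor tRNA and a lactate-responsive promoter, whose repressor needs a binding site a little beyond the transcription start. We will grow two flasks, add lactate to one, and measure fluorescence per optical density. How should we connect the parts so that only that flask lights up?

Follow the polymerase. It copies the binding site, the operator, before it reaches anything we put next. So if we simply attach our tRNA, it is born with extra RNA on its 5′ end. You will tell me that RNase P removes leaders. It does remove natural ones, yet this extension can silence the suppressor completely, and then neither flask glows. We do not know exactly why.

We need that operator, so we give the RNA its own scissors. After the operator, put a hammerhead ribozyme, then the mature tRNA, a processable trailer and a terminator. Design the hammerhead's 5′ arm to base-pair with the first few tRNA nucleotides. Now underline this: the cut goes immediately before nucleotide one. Any linker you leave there stays on your tRNA.

Would a native leader do instead? That is untested. Even the ribozyme rescue is known for just one promoter and tRNA, so check yours. Grow both flasks with and without the hammerhead, use a constitutive suppressor to prove the reporter, and disable the ribozyme's catalysis to see whether cutting matters.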